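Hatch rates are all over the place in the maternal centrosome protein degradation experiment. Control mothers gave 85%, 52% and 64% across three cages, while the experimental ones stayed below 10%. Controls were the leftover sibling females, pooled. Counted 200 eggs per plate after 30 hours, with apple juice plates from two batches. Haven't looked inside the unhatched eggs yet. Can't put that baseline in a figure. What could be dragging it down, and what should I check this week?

I'd suspect the pooled siblings first. Assuming these are flies, the leftovers can include several genotypes, with different proportions laying in each cage. Mothers carrying the degrader and one tagged allele may have a partial phenotype even if null/+ mothers are fine, because destroying subunits already built into a structure can destabilise the rest. Balancers can also lower hatching, especially if the fathers carry them too. Next likeliest is unfertilised eggs from poorly mated or old females. Plates come third, through drying or drowning. Thirty hours is enough at 25°C if counted from the end of laying, but can be too short in a cooler room.

Start by looking inside the unhatched eggs, and check whether the low counts share a plate batch. Dechorionate in 50% bleach for two minutes and look for developed larvae. Early centrosome arrests can pass for unfertilised eggs, so also fix a fresh collection aged one to three hours in heptane and methanol, then stain for DNA, tubulin and a centrosome marker. Polar bodies with no cleavage nuclei or sperm centrosome suggest a mating problem. Abnormal spindles or nuclear fallout resembling your experimental embryos suggest partial depletion. Late deaths point towards balancers or plate conditions.

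This week, sort the siblings by genotype and cage them separately. For your baseline, use tagged mothers without degrader and degrader mothers without the tag, both free of balancers. Score tagged/+ mothers with degrader as a separate partial-loss group and check them against those controls, since a wild-type allele may fully protect some proteins. Aim for three cages each, with about 40 females aged three to seven days and 20 wild-type males. Use virgins where possible, since stored sperm from brothers muddies the cross. Give them two days on fresh yeast paste, discard the first hour's plate, then collect for two to four hours. Line up 200 eggs on one batch of agar, keep them humid at 25°C, and count empty shells at 30 and 48 hours.

Clean controls should reach roughly 85 to 95%. If one stays low despite good fertilisation, outcross it or try another insertion or tag position. Your experimental effect is probably real, but rerun it alongside these controls and plot each cage as a replicate.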